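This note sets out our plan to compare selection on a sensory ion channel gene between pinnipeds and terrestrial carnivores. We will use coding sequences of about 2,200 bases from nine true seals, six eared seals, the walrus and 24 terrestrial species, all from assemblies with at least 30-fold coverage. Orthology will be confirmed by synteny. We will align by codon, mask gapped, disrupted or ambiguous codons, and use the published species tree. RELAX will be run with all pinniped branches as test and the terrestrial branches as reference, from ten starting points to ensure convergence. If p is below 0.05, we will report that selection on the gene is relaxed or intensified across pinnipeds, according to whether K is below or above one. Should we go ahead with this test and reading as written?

I first wonder whether the data could manufacture a signal. Synteny deals with paralogues, 30-fold coverage makes widespread sequencing error unlikely, and codon alignment with masking limits spurious substitutions. Ten starts address convergence. About 2,200/3, or 730, codons across 9 + 6 + 1 + 24 = 40 species should reveal a substantial shift, and local disagreement with the species tree seems unlikely to dominate.

Next I ask what K actually summarises. RELAX fits one exponent to all the test branches, so a significant result says that this shared value fits better than one. It does not say that every lineage changed. True seals, eared seals and the walrus differ in diving, feeding and thermal biology, so a sensory channel could face different pressures in each. Strong relaxation in true seals alone could pull the pooled K below one while eared seals remained constrained. Relaxation in one family and intensification in another could also cancel. Pooling more branches could therefore obscure the answer, and nothing in the plan tests for that.

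Masking could compound this. If a few species have lost the gene, removing their stops and frameshifts hides the clearest evidence of loss, while their remaining, neutrally evolving codons still lower K. I do not know that this has happened, but good assemblies and conserved synteny do not exclude it.

I would therefore run the test, but change the reading, with two precautions. First, I would also fit true seals, eared seals and the walrus separately against the same terrestrial reference, leaving the other pinnipeds unclassified. Second, I would record disrupting mutations before masking and repeat the pooled test without any affected lineages.

I would write “across pinnipeds” only if the family estimates and their intervals support a common direction, allowing that the lone walrus branch may be uninformative. Otherwise I would name the lineage carrying the signal. I cannot predict whether the families will differ, but I am confident that the pooled p value alone cannot establish that they agree.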